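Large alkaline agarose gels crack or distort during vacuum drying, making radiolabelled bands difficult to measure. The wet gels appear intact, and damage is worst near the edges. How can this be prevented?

The likeliest cause is uneven drying, with the edges drying and gripping the paper while the wet centre is still shrinking. I would fix the gel, press most of the water out, and then dry it with less heat.

Soak the gel in 7% trichloroacetic acid for 30 minutes, or until any tracking dye turns yellow, and rinse briefly in water. This immobilises the DNA and neutralises the alkali, which damages hot agarose. Trim off the raised meniscus and lay the gel on positively charged nylon, which catches escaping small fragments, over two sheets of Whatman 3MM. Put this on a stack of paper towels, cover with plastic wrap, and add a glass plate and about 500 g. Leave it for one to two hours, changing wet towels. Treat the towels and soak as radioactive waste.

Move the flattened gel and membrane onto fresh 3MM, keeping the wrap on top. Apply vacuum without heat for 20 to 30 minutes, then dry at about 50 °C for an hour or so. A patch that feels cooler than its surroundings is still wet. Let the gel cool under vacuum, and lift the sealing sheet before switching off the pump.

The next suspect is a weak or interrupted vacuum, especially if the gel nearly fills the dryer. The sheet should pull tight within seconds. Clean the gasket, empty the trap, leave a few centimetres around the gel, and avoid peeking, since releasing the vacuum on a partly dried gel readily cracks it. Thick gels make both problems worse, so cast at 4 to 5 mm on a level surface and leave the outer lanes empty.

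To check, dry the two halves of a blank gel separately, one as usual and one as above. If both crack, try another dryer. For a precious phosphorus-32 sample, you can skip the dryer and expose the pressed gel, well wrapped, to a phosphor screen with little loss of sharpness.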